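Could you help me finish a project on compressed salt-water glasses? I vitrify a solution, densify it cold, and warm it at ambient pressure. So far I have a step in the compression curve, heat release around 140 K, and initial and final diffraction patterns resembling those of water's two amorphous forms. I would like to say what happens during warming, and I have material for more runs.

Mere relaxation can give those same signatures, so plan to count glass transitions. Pressure-anneal the dense glass, scan just beyond its exotherm without crystallizing, anneal for 30 minutes near 128 K, cool, and scan again. Two distinct transitions favor polyamorphism, while one large shared transition resembling a concentrated solution's favors relaxation. A big 140 K step in the second scan settles nothing unless the first lacks a separate, lower transition. Require agreement from diffraction at 2 K intervals, where coexisting halos support polyamorphism. Published findings vary, so verify this across your own concentration series.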